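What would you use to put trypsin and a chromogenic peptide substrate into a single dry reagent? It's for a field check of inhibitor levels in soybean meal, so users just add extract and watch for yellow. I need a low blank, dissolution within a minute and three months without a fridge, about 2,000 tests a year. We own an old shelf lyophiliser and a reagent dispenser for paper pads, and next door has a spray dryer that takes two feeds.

I'd use the dispenser and lyophiliser to make separate enzyme and substrate pads on one fold-over card. Separation keeps the blank low, pads wet in seconds, and 2,000 tests need too little material to justify spray drying.

Start with 1 to 2 µg trypsin per pad in 10 µL of 1 mM HCl, 5 mM calcium chloride and 5% trehalose, since acidity suppresses autolysis. For the other pad, use 10 µL of 2 mM water-soluble peptide nitroanilide in 5% trehalose. BAPNA is cheaper but redissolves poorly. Put the buffer, 100 mM Tris at pH 8.2, in the extract diluent.

Freeze to minus 40 °C, dry overnight at minus 30 °C, finish at 25 °C and seal in foil with desiccant. Three months is realistic, but confirm it at ambient and 40 °C.

Users wet the enzyme pad, wait five minutes for inhibitor binding, then fold and read at a fixed time. Include a buffer-only control, because dead trypsin looks like high inhibitor. Set the extract dilution using known good and underheated meals, and provide an enzyme-free spot because extracts are yellowish.

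If it must be one step, or yellow is too faint on paper, lyophilise both together in vials from ice-cold solution at pH 3, where trypsin is essentially inactive. Buffered extract then starts the reaction.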